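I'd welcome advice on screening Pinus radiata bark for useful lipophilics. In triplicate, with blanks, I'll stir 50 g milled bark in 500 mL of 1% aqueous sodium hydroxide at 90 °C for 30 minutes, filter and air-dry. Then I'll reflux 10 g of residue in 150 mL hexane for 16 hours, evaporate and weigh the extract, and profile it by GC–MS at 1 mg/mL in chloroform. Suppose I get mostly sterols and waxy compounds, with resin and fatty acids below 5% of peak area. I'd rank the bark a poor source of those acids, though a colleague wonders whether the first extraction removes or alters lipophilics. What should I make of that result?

Let's imagine that the ranking proves wrong despite clean blanks and tight triplicates, and walk backwards. Those controls reveal contamination and scatter, but neither sees a loss that happens equally in every flask.

At the GC, we are injecting underivatised acids, which tail and adsorb. That could understate them appreciably, although silylation would fix it. Before that, sixteen hours in hexane should recover free resin and fatty acids well, provided they are still free acids.

That brings us to your colleague's concern. Hot water alone would leave most of these compounds in the bark, but we have 0.25 M sodium hydroxide, or 125 mmol in total. Even if the bark held 2% of these acids, that would be only roughly 3 to 4 mmol. Bark phenolics will consume much of the alkali, but the liquor should stay basic enough to turn the acids into sodium soaps, and some glycerides will saponify too. Most of the soap leaves in the filtrate. Since we never acidify, whatever remains dries as salts that hexane barely dissolves. Sterols and the more resistant waxes stay behind, giving just the profile you describe.

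So we would expect below 5% from either rich or poor bark, and we can't rank it on this result. We should extract untreated bark with hexane, then silylate and quantify against an internal standard in mg per gram of original dry bark. If the alkaline step must stay, we acidify both filtrate and residue to about pH 2 and extract each. The filtrate is the likeliest home of the missing acids.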